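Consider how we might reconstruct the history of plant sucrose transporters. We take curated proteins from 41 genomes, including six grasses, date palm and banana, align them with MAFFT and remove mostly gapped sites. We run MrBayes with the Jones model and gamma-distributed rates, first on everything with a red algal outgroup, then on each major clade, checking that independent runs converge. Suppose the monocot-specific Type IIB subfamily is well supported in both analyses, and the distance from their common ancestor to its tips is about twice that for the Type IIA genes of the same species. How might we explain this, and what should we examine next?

The quantity I am following is amino acid substitutions per site. Both subfamilies have had the same time since their common ancestor, and comparing the same species largely cancels differences in generation time. Twice the distance therefore suggests about twice the average rate, unless a processing step added length.

Starting with the gene models, a wrong exon could masquerade as many substitutions, but it would lengthen individual tips. Curated proteins are unlikely to share enough errors to double a whole subfamily's distance. Alignment and trimming come next. Type IIA proteins have longer cytoplasmic regions, which may be discarded as mostly gapped, so the result describes mainly the shared transporter core. Misaligned loops could add some length, but the conserved membrane helices should anchor most retained sites.

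At the tree stage, I wonder whether having only eight or so monocots could produce long-branch attraction. That chiefly misgroups branches that are already long, and sparse sampling tends to hide repeated substitutions, shortening the estimates. Both subfamilies also share the same sampling. Support in the clade analysis, without the distant algal outgroup, adds reassurance, so I see no plausible route to a spurious doubling.

I would read this as faster protein evolution in Type IIB after duplication, most plausibly through relaxed constraint or adaptation to a new role, while Type IIA stayed more conserved. Length alone cannot separate those explanations. Next I would locate the excess: a long stem followed by ordinary branches suggests an early burst, while long branches throughout suggest a sustained change. Date palm and banana will show whether it predates the grasses. I would then compare nonsynonymous and synonymous rates with branch and branch-site models, allowing for grass GC bias and synonymous saturation, map subfamily-specific residues onto the structure, and compare expression and sucrose transport properties.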